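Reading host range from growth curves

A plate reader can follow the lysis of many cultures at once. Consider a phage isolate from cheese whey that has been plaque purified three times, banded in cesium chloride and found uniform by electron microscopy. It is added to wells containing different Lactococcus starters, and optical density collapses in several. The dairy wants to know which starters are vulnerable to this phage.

A falling curve records the action of everything in the inoculum. Genetically different phages can share shape and density and persist together in successive plaques, so assign the lysis to the stock until its genomes are counted. Sequence nuclease-protected DNA deeply, assemble all clean reads de novo and examine each viral contig. One genome covering essentially all viral reads justifies naming one phage. Several genomes call for a specific PCR for each on new plaque lysates. Grow and resequence lysates with only one marker, and describe markers that remain paired as co-occurring phages. Such persistence is sparsely documented, and its frequency is unknown.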